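Count every stained cell in a dendritic cell culture and you may badly overcount. Antibodies against the identity marker CD303 also cling to cells that scarcely make it, probably through a receptor that grips antibodies generally. A tube without antibody looks reassuringly blank.

Enzyme hunters can be misled too. They identify a phosphatase's targets by the loss of phosphate staining relative to buffer, but a disabled enzyme can also produce hits, for reasons unknown. Neither blank shows what similar material would do without the prized specificity.

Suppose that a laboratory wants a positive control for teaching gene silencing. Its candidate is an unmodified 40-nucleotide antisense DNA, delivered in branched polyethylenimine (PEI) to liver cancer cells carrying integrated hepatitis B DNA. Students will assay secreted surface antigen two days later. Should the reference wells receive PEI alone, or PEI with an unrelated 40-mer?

The first option removes the DNA-polymer particles together with the sequence, and so, like the blank tube or the buffer, lets a general effect pass for a specific one. These particular particles can reduce surface antigen by about 50–60% without any targeting. Cells remain healthy and another viral product, e antigen, holds steady, so the class could admire silencing that never occurred.

Choose the unrelated 40-mer, matching chemistry, strandedness, dose and PEI ratio. Free DNA and PEI with plasmid miss the effect just as PEI alone does. Adopt the candidate only if it beats that reference, preferably with a different delivery reagent as well.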